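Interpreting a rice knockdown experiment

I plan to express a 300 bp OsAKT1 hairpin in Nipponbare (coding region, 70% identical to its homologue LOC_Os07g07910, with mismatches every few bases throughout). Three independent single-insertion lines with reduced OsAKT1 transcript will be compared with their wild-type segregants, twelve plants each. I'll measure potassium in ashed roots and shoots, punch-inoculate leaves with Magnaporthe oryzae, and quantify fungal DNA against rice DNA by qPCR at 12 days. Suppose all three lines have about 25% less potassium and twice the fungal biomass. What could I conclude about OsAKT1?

Let's first ask whether the hairpin could also silence the homologue. Dicing 300 bp gives roughly 280 possible 21-nucleotide guides per strand, and at 70% identity each carries about six mismatches to the homologue, against none to OsAKT1. Efficient plant silencing tolerates only a few, especially in the guide's 5′ half and centre. We would worry about a conserved stretch of around 20 bases, but mismatches every few bases exclude that, so appreciable co-silencing is unlikely.

Next, could dying tissue inflate the fungal ratio by losing rice DNA? Doubling it that way would require losing about half the host DNA relative to controls. If we sample equal leaf segments extending well beyond the lesions, the difference should be much smaller, and the rice Ct would reveal a shift approaching one cycle.

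With three independent lines differing from their own segregants, we can conclude that OsAKT1 is needed for normal potassium accumulation and contributes to blast resistance in Nipponbare. Whether the 25% potassium deficit causes the doubled fungal growth remains open. To test that, we would supply enough potassium to restore tissue levels in the knockdowns and see whether resistance returns.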